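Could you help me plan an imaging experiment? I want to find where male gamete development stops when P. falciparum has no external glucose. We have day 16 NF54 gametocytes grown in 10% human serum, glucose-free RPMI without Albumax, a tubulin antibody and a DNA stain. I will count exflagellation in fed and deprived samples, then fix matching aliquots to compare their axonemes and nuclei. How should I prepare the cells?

Your images will be interpretable only if fed cells reliably finish and deprived cells really lack glucose, so keep 0.1% human serum in both.

Your culture level of 10% would supply about 500 µM glucose and let the deprived cells finish. With no serum, even fed cells exflagellate erratically, and you could photograph defects unrelated to glucose. At 0.1%, serum adds about 5 µM, well below the half-maximal requirement of roughly 100 µM.

1. Add 10 µL serum per 10 mL buffered, glucose-free RPMI. Supplement half with 2 g/L glucose.
2. Wash each sample three times in its own medium at 37°C, quickly and with matched timing.
3. Activate in that medium at room temperature with 100 µM xanthurenic acid. Count and fix at 20 minutes.
4. Before staining, confirm that fed cells match a same-culture control containing glucose and 10% serum, and that deprived cells form no centres. They will still round up.

The recipe rests on one strain, so first check your serum pool on three independent cultures.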